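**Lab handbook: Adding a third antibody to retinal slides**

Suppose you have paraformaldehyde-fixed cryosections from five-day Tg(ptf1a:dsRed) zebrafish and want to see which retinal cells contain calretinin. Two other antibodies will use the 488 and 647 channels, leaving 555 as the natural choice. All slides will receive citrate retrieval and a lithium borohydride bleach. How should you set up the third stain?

1. Count the 555 channel as taken until tested. DsRed in these sections can withstand both boiling and bleaching, and could supply all the apparent calretinin signal in cells expressing it.
2. Image unstained transgenic sections at your planned staining exposure. Other labs' results are mixed, so you need evidence from your own material.
3. Treat these and non-transgenic sibling sections exactly as you will the experiment. Workable conditions are 20 minutes at about 100°C in 10 mM sodium citrate, pH 6, and 30 minutes in 1–2 mg/ml lithium borohydride under at least 300 lux of white light.
4. Image both at the same settings. This comparison matters most, because signal above the sibling's background reveals remaining reporter. Redo it for any new line, age, fixation or heating, since survival may change.
5. Prepare a transgenic no-primary slide for the staining run. A non-transgenic slide has no DsRed to reveal.
6. Use 555 only if the reporter has fallen to background. If it has not, reserve that channel for DsRed and stain calretinin in far-red on an adjacent section.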